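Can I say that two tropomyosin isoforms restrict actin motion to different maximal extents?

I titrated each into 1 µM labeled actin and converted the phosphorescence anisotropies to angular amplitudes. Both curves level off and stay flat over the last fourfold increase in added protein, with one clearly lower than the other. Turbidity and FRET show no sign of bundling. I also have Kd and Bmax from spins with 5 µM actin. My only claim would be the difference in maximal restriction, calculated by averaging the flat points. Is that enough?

Yes, averaging those points is the right analysis for your claim.

The difference in actin concentration would matter if you used the constants from 5 µM to calculate how much tropomyosin was bound at 1 µM. Such constants are apparent, and they can mispredict occupancy for one protein while working for a close relative, even with depletion included. That would bias an effect per bound molecule or an estimate of cooperativity, and you would want binding data for each isoform under cuvette conditions.

You, however, watched both responses reach a plateau, and the plateau is all you are comparing. Its height comes straight from the anisotropy data. Mistaken occupancies would move points sideways on a graph without changing that height, and your calculation never uses Kd or Bmax anyway.

For each independent preparation, average the amplitudes in the flat region and subtract the result from the amplitude of bare actin. Compare those differences between isoforms, give a confidence interval, and show the titrations against total added protein so that readers can see them level off. There is no reason to repeat the spins.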